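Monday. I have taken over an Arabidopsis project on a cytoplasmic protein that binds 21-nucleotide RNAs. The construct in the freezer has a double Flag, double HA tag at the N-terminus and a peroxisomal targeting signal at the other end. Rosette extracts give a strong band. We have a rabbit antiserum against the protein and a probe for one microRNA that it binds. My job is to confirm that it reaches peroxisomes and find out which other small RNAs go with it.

My first thought is to look for enrichment on a Western, but that could make me discard a good line. HA-tagged carriers can bring in plenty of RNA while barely registering in peroxisomes, and the antiserum may do no better than anti-HA. Degradation or export might explain this, though neither has been shown. I will let the microRNA decide.

I need a matched line lacking the signal, and I must check that the targeted version has its signal exposed at the very end. Since we have antiserum, I will also make an untagged version, which may be easier to see inside. Without that antiserum I would have chosen a minimal tag.

For each sample I will harvest about 20 grams of leaves, never frozen, and purify the lines in parallel, saving RNA and protein from every preparation.

The fusion and hydroxypyruvate reductase get separate blots. I will run a loading series, give the fusion blot more peroxisomal protein, and put the difference in the legend. There is no established factor to borrow, since the evidence is thin.

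The crucial result is microRNA in peroxisomes from the targeted line alone, in each biological replicate. That only counts if both lines have it in total extract and marker recovery is similar. If I see that, the line stays, however poor its band. If I see neither RNA nor fusion, I have not proved import and will ask whether the C-terminus is buried.

Then I can compare the organelle RNAs with an immunoprecipitate of the untargeted protein carrying the same tag. Extra species in peroxisomes could be real, since cargo probably builds up and stays enclosed after release. Before assigning them to my protein, I will check by mass spectrometry for other RNA-binding proteins that might have brought them in. None of this will give me affinities or the percentage imported.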